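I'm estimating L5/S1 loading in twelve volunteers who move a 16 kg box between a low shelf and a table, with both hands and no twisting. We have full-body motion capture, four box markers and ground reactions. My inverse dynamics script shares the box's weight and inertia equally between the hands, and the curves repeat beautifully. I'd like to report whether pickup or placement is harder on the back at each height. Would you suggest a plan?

Your ranking depends on the least reliable parts of those curves. Weight passes gradually between surface and hands, yet your script applies F = −(m/2)(a − g) per hand throughout, with m the box mass, a its acceleration and g the gravity vector. In the first and last quarters of handling, that tends to inflate spinal peaks, by as much as roughly 25%, and pull them towards pickup or placement. The error repeats with every lift, and it can differ between heights, so it could reorder your conditions.

Start with what you have. Mark pickup and placement on the box's height trace, allowing that a moving box may still be partly supported. Cut each phase into four equal parts and tabulate the early and late peaks separately, labelling outer-quarter values provisional.

Next, use your ground reactions to obtain the vertical pelvis residual, the fictitious force needed to balance the model. Divide its maximum magnitude by the peak net external force, and its root-mean-square (RMS) by the RMS net external force. Both ratios should be under 0.05. Watch the first especially, since RMS can pass despite a large spike, and distrust the spinal curve wherever a spike occurs.

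Then settle the ranking with six-axis load cells in the handles, synchronised with the plates. Convert their forces, moments and application points to the laboratory frame using the box markers. Drive the whole cycle with these external loads and remove the box's mass. A detailed box rigidly attached to the hands is no substitute.

Until then, you can present mid-phase loads fairly confidently, though they cannot stand in for maxima. Call the transfer peaks probably high and uncertain in size and timing, and hold off on injury limits. Findings elsewhere are mixed and support no fixed discount, so compare measured and modelled versions at each height yourself.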